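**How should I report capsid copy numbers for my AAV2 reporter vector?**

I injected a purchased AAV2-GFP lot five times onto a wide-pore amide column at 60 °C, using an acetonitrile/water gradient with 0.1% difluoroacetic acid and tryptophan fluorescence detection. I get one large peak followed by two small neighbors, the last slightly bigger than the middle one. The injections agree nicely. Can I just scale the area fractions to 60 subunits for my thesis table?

**Best answer**

Rerun it near 25 °C before filling in that table. Your peaks should be VP3, VP1 and VP2, in that order, so you would be claiming more VP2 than VP1. A hot amide-HILIC column can create that result. Heating weakens retention, the two small peaks overlap, and the integrator assigns some VP1 to VP2. The apparent VP1:VP2 ratio can fall by about half. Your injections would still agree because each repeats the same error.

On a 2.1 × 150 mm column, load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. The proteins will emerge later when cool. Look for a valley between VP1 and VP2 that approaches baseline.

Once you have that, divide each area by the protein's tryptophan count and scale the corrected values to total 60. Doing this to your present areas will not undo overlap.

Support for 25 °C is narrow, so compare resolution, recovery and carryover at 25, 45 and 60 °C yourself. Cross-check with intact MS if available. Without it, pool VP1 and VP2 if they stay unresolved.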